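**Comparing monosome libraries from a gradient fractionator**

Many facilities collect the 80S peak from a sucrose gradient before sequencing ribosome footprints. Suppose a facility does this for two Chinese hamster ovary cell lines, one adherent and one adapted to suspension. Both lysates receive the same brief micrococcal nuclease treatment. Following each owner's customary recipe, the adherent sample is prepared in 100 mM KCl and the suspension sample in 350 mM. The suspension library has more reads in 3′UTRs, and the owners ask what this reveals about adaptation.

A quick report would credit the suspension cells with a termination defect, and might add that the signal must be real because it withstood the harsher buffer. Yet the buffer alone could produce this difference. Protected 3′UTR fragments are stable in salt and comparatively vulnerable to nuclease. A mild digest tends to leave more of them at 350 mM than at 100 mM, while prolonged cutting depletes them. Slower enzyme action in salt is a plausible but unconfirmed explanation.

The decisive step is to separate cell line from digestion conditions. Prepare each line's lysate in low salt, divide it, and bring half to 350 mM. Hold detergent constant, supply 5 mM each of magnesium and calcium, and test several nuclease doses in every half. Do this even if the outcome seems predictable, because laboratories disagree about the effect and most supporting evidence comes from cushion pellets. Its size in gradient-purified monosomes must be measured locally.

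Next, identify equally digested samples using the fractionator traces, footprint lengths and the fraction of reads from 18S rRNA. Identical enzyme units are no assurance of a match. Express 3′UTR reads as a proportion of all mRNA reads. If matching removes the difference between buffers, enzyme activity was probably responsible. Compare the cell lines only at the same salt and extent of digestion. An RNase I library cannot serve as a neutral referee, since that enzyme yields far fewer 3′UTR reads and can damage small subunits in high salt.

If a difference remains, take genes with at least 100 reads and compare their 3′UTR share with the fraction of transcript length that the 3′UTR occupies. Then inspect the coverage. Short fragments trailing gradually past downstream stop codons weigh against readthrough. Finally, probe their source with tagged-ribosome purification, binding-protein motif searches and a foreign RNA added before digestion. Association with ribosomes does not by itself demonstrate translation.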